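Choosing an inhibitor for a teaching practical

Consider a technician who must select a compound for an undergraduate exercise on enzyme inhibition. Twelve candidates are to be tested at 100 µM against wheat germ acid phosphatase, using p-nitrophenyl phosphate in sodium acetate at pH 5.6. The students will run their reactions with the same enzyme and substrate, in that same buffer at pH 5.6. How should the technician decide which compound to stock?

A single screen in the acetate buffer is sufficient. Testing in acid alone becomes a problem when an inhibitor is wanted for other conditions, because a ligand's effect can change direction. The bacterial phosphatase Hel, for example, is stimulated by cyclic AMP at pH 5.6 and inhibited by it at pH 8. Here, however, the class will work in exactly the conditions of the screen. A compound that inhibited only in alkaline solution would be useless for the exercise, so nothing is lost by overlooking it.

Set up replicate reactions containing enzyme, 1 mM substrate and each candidate, alongside controls without candidate and blanks without enzyme. Withdraw 60 µL at several times and mix it with 100 µL of 3 M NaOH, which halts hydrolysis and develops the yellow colour. Measure absorbance at 405 nm, correct for the blanks, and fit the straight portion of each time course. Divide each slope by the control slope.

The technician should stock a compound that gives a clear, consistent reduction, and can pass over the others without further assays.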